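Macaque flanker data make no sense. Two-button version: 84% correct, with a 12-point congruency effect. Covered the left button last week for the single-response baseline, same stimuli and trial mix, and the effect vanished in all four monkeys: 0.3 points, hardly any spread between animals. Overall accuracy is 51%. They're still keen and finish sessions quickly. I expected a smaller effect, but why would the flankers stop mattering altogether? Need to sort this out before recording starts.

The monkeys are almost certainly pressing the remaining button on every trial, since two-button training never taught them to withhold. With the same trial mix, about half the targets call for the right button, so always pressing it scores about 50% on congruent and incongruent trials alike. That forces the effect to zero in every animal, whatever the flankers do to perception, and reward on half the trials keeps them keen.

To confirm, split each monkey's accuracy by target direction. Expect nearly 100% for right targets and nearly zero for left. Then check what the program does when a monkey withholds on a left target. If that goes unrewarded, those trials are unwinnable. Reaction times might still show a congruency effect, but these accuracy data can't measure interference.

If you want one response with the discrimination intact, make it go/no-go. Reward withholding on left targets, building from about a second to the full response window, give false alarms a 3 to 5 second timeout, and repeat failed trials during training. Start without flankers, restoring them once both trial types exceed 80% in two consecutive 40-trial blocks. The effect may then return, but the evidence is mixed and it may not in your setup, so remeasure it before recording, checking that they still withhold.

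If you only need a sensory and motor baseline, reward every press and drop accuracy as a measure. If you need competition between two actions, keep both buttons and use neutral flankers as the baseline.

Uncover the left button now, and check that two-button performance recovers before recording, since they have been practising a right bias.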